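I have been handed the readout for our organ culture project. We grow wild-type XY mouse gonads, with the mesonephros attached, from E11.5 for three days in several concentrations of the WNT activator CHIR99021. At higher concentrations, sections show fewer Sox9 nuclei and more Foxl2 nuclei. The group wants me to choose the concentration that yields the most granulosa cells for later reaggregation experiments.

My worry is that I could pick the dose that makes the most supporting-like cells (SLCs). In XY Znrf3 mutants, where WNT signalling is also raised, these Pax8-expressing cells expand and can carry Foxl2. They appear to extend into the poles, so cropping out the rete and interstitium would not protect me. That evidence covers one mutant on C57BL/6J through E14.5, so I must check whether it applies to explants.

I will stain Pax8 together with Foxl2 and Sox9, using Nr5a1 to define somatic tissue. The cutoff matters most. Foxl2-rich SLCs are the faintest for Pax8, so I will threshold against negative-control background and use mesonephric tubules only as a positive control.

Keeping both poles, the centre and the mesonephric border separate, I will sort Foxl2 cells into possible SLCs (with Pax8), mixed cells (with Sox9 but no Pax8) and granulosa candidates (with neither). For each explant, I will compute 100 × candidates / gonadal somatic cells, then substitute all Foxl2-positive, Sox9-negative cells in the numerator. Neighbouring sections get Sox9/Fst, since SOX9/FOXL2 overlap can understate mixed identity.

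Those percentages show ambiguity but need not bracket the truth. The panel is unvalidated, other cells express Pax8, and faint SLCs or precursors can pass as candidates.

Before quoting a yield, I therefore need single-cell RNA sequencing of individual explants. I will cluster them with stage- and strain-matched XX and XY controls and count granulosa cells, SLCs and precursors separately.

To judge differentiation, I will rank genes by ROC area for control granulosa versus other XX cells, then feed them one by one into a generalised linear model. I will keep those that improve cross-validation until gains stop, at around 25–50 genes. After building the Sertoli equivalent among XY cells, I will plot both scores for each supporting cell, coloured by cluster because SLCs can score as granulosa. Normal E14.5 testes should have hardly any mixed cells.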